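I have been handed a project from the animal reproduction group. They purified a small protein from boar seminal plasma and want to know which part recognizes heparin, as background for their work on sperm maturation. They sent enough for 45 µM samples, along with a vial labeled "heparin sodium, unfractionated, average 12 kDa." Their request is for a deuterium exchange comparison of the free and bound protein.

The word "unfractionated" is what catches my eye. Chains that long can each carry several copies of a small protein and perhaps pull them into aggregates. If I saturate out of habit, or merely match the molarities, I risk a patchy peptide map on which everything looks protected.

So I want heparin to be scarce, starting at one chain for five proteins. Micromolar protein times chain kilodaltons, over 1000 times the ratio, gives me 45 × 12 / 5000 = 0.108 mg/mL. I will also make 2:1 at 0.27 mg/mL and a tube with none.

Will it bind in my labeling buffer? Gel filtration should tell me. Will I see partial binding? Possibly only early, so I need 10- and 30-second points.

I cannot take five as settled, since little evidence backs it and labs disagree. I will judge from my own deuterated pilot, looking at coverage, envelopes and uptake. Global protection means I cut the heparin, and no change means I edge it up. The leanest mixture with repeatable local protection wins. My report will call those regions candidates until mutants confirm them.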